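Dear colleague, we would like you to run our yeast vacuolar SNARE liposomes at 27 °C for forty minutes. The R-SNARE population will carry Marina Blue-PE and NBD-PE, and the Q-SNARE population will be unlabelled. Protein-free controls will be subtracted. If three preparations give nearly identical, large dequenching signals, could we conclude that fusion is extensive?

Spontaneous dye exchange is the obvious objection, and your protein-free controls account for that background. I am more concerned that all three preparations observe the reaction from the same side. Agreement among repeats leaves out any error that they have in common. In mouse lifespan work, a drug can convincingly appear to slow ageing within one cohort, yet earn a different interpretation in the next.

Your shared condition is the dye-bearing population. Lipid signals from vacuolar SNAREs can depend on that choice, so a large amplitude might overstate fusion, although I cannot predict your discrepancy.

With neuronal SNAREs and synaptotagmin-1 C2AB, even leakage-protected content signals can change when probes are swapped. Please send both populations in labelled and unlabelled forms, using 1.5 mol% of each dye and matching size, lipid and protein incorporation. We will run both orientations for every preparation. Agreement would support fusion, pending calibration and content mixing, also tested both ways. If they differ beyond preparation variability, we will report two signals and assign no extent of fusion.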